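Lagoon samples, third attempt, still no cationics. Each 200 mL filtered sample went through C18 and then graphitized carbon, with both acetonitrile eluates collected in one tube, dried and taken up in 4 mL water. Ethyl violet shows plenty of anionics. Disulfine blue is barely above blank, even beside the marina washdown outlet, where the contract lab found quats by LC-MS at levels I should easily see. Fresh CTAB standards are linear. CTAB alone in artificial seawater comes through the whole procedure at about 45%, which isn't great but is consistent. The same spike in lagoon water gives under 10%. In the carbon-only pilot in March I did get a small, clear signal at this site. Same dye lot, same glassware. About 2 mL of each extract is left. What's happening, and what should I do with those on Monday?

Most likely the anionics are masking your quats because you pool the eluates. C18 mainly recovers anionics and carbon mainly cationics, so one tube undoes a useful separation. Concentrated fiftyfold together, they probably form ion pairs that disulfine blue competes with poorly. That explains why CTAB survives artificial seawater but disappears in lagoon water. It also fits March, when there was no C18 eluate to bring in most of the anionics.

Your remaining extracts are already mixed, so on Monday remove the anionics by anion exchange, trying it on controls first:

- Prepare CTAB alone and CTAB with SDS at your measured anionic level. The mixture should read low, then recover after cleanup.
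- Mix each extract well and take 0.5 mL portions. Assay one untreated with a CTAB spike. Poor recovery demonstrates masking, since that spike never met a filter or cartridge.
- Dilute a second portion with about 4.5 mL methanol to loosen the pairs. Pass it through a methanol-conditioned strong anion exchanger in chloride form, around 500 mg, and rinse with 5 mL methanol. Keep the flow-through and rinse, which contain the quats. Evaporate, redissolve and assay alongside a cartridge blank.
- Keep the last 1 mL until this works. Then transfer it with a methanol rinse of the tube, since quats may be on the walls, and clean it up likewise.

Ethyl violet should read near blank after cleanup. If it doesn't, use more resin.

If the untreated spike recovers well, or cleanup reveals nothing, look for earlier losses. Quats bind to particles and filters, so ask whether the contract lab analysed unfiltered water, and extract your filters with acidified methanol. They also cling to C18, which probably contributes to your 45%. If you kept the cartridges, elute them again with acidified methanol. Should it remain unclear, send the reserved extract for LC-MS.

For the next batch, elute each cartridge into its own vial. Separation is incomplete, so run every assay on both extracts, with a blank for each cartridge. Only then add the amounts and divide by the sample volume. Spike a portion of each extract with CTAB, and include the anion exchange step if masking persists. Measure recovery in spiked lagoon water, and treat the cationic results as likely underestimates.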